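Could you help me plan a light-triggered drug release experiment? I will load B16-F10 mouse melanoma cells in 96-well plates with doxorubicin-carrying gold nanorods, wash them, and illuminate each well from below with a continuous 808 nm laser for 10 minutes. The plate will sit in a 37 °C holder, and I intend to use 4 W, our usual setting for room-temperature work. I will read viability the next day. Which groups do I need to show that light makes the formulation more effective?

Settle the power before choosing the groups, and assume for now that 4 W is harmful in your holder. In some mouse melanoma and glioma cultures exposed this way, a power that leaves viability intact at room temperature damages cells at 37 °C with no particles present. Damage can start at around a third of the power tolerated on the bench, so you could mistake laser injury for drug release. A bench thermometer will not protect you, because plain medium there warms by only about 2 °C even at the higher power.

1. Seed particle-free, drug-free cells in the plate type, medium volume and density you will use for treatment.
2. Bring the plate to 37 °C in the actual holder, with the final beam position and spot size. This matters most, since the result applies to the conditions you test.
3. Expose replicate wells to 0.5, 1, 1.5, 2 or 2.5 W for 10 minutes. Keep unirradiated wells in the holder for the same time.
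4. At 24 hours, express viability relative to those unirradiated wells.
5. Find the lowest power at which viability drops and choose a setting below it. Half a watt can separate a tolerated exposure from a harmful one. If you add another line, test it too and let the more sensitive one set the limit.
6. At the chosen power, compare no particles, drug-free nanorods and drug-loaded nanorods, each with and without light. Include the particle-free, illuminated group in every repeat.

If you have a strong reason to retain 4 W, first give particle-free wells the full exposure at 37 °C. Keep it only if both viability and cell number match unirradiated wells at 24 hours, and do so again on repetition. If either drops, run the series, trying about 0.4 W as its lowest setting.

Otherwise, book your first laser session for the particle-free series and save the formulation for the second.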